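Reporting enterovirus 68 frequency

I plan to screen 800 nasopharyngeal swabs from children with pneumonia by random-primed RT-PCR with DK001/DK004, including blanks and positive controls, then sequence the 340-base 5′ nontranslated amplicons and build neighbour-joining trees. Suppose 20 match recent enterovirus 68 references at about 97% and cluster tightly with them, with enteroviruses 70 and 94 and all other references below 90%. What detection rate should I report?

The rate depends on whether those 20 sequences can be assigned to enterovirus 68. Enterovirus types are formally defined by the VP1 capsid gene, and the 5′ nontranslated region can recombine away from the capsid, so could these be another type carrying an enterovirus 68 leader?

That ambiguity is serious among species A, B and C enteroviruses, where many co-circulating types share similar 5′ sequences. Enterovirus 68 belongs to the small species D, and its recent strains form a distinctive group in this region. Your sequences differ from them by about 10 bases out of 340, against more than 34 for every other reference, including the close relatives 70 and 94. For the assignment to be wrong, another virus would need to have recently acquired this region from enterovirus 68 and be circulating in these children, with no such recombinant represented among the references. Nothing suggests that, and respiratory specimens are exactly where enterovirus 68 is expected. VP1 sequencing would add clade information but is unlikely to change the count.

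With clean blanks and working positive controls, all 20 count as detections, and the denominator is all 800 swabs screened. Report that enterovirus 68 was detected in 20 of 800 swabs from children with pneumonia by 5′ nontranslated region RT-PCR and sequencing, a detection rate of 2.5% (95% confidence interval roughly 1.6 to 3.8%).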